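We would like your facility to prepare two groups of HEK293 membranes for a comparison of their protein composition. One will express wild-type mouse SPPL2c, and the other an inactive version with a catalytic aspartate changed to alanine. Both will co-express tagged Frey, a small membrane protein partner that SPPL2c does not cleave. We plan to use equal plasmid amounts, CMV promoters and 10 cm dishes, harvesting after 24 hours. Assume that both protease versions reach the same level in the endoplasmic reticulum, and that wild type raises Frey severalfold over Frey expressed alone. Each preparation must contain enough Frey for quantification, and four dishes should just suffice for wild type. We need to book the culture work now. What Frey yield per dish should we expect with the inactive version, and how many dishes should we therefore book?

Does the lack of cleavage mean that the mutation is irrelevant to Frey? Only if whatever raises Frey survives the substitution. The likeliest explanation for the increase is that SPPL2c binds Frey and protects it from degradation. Equal protease levels in the endoplasmic reticulum exclude poor expression or mislocalization, and matched plasmids make promoter competition an unlikely difference, but neither establishes equal binding.

Where would Frey bind? A small membrane protein offers little besides its transmembrane segment and short flanks, and an intramembrane protease receives such segments at its active site. An uncleaved partner could well sit there like an inhibitor, depending on the catalytic aspartate or the local structure it maintains. Alternatively, SPPL2c might raise Frey by cleaving another protein. Either mechanism could leave the mutant unable to help.

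Don't inactive proteases often bind perfectly well? They do, and Frey might also bind away from the active site. But substrate traps accumulate their partners because cleavage is prevented, and Frey has no such gain to make. I therefore see plausible routes to a lower yield and little reason for a higher one.

How much would that matter? Four dishes only just suffice for wild type, so any loss leaves the preparation short. If I assume that severalfold means fourfold, complete loss of protection gives a quarter of the yield and requires 4 × 4 = 16 dishes. Threefold would require 4 × 3 = 12, and sixfold 4 × 6 = 24. The exact booking depends on that factor, but all these cases need far more than four.

What would I book? I would plan on mutant yields near the Frey-alone level, roughly a quarter of wild type per dish, and reserve sixteen mutant dishes plus four wild-type dishes. Lost protection is an inference that I consider only somewhat more likely than not, but you have no margin to absorb it. If your measured enhancement exceeds fourfold, raise the mutant booking to four times that factor.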